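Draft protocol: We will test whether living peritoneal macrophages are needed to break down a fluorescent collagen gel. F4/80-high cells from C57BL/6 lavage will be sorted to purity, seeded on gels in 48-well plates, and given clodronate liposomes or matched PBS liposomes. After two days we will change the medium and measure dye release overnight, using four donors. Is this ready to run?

Comments: Lipid uptake might alter digestion, but the matched liposomes control for that. Crediting everything a reagent removes to one target is risky when it also hits another contributor, as when the force-sensitive channel blocker GsMTx-4 shrinks clots partly through an ATP receptor. In a mouse, even 0.0625 mg of intraperitoneal clodronate liposomes removes most Kupffer cells and apparently some omental macrophages, with TIM4-negative replacements later masking the liver's loss.

That requires other macrophage populations and a route to them. These wells contain one sorted population, and the drug is added after the cells leave the animal. Run it as drafted:

1. Split each donor's cells equally between the two treatments.
2. Confirm killing at two days, as usual, and change the medium.
3. Compare overnight dye release within donors, and attribute a reduction to loss of the plated macrophages.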